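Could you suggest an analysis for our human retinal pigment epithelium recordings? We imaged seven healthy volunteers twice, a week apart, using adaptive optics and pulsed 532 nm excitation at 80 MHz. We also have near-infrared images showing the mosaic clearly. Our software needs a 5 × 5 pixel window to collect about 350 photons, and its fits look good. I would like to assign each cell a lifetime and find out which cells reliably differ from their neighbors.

I would sum each cell's photons before fitting. Averaging your window fits would carry any low-count bias into the cell values. Your new lifetimes will probably be longer, even if both analyses give reduced χ² near 1. One possible reason is that 350 photons sample the slow tail too sparsely.

Start by segmenting the near-infrared images, keeping any smoothing away from the decay data. Register the 532 nm channel using vessels and fluorescence patterns, and transfer the mask. Remove partial cells and one-pixel borders, then sum the raw histograms in each remaining cell.

Next, fit a biexponential by maximum likelihood wherever you have at least 300 photons. The lifetime to report is τm = a₁τ₁ + a₂τ₂, with the amplitudes normalized to sum to one.

To decide which cells differ, use phasors. For a cell histogram h(t), these are g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω = 2π × 80 MHz. They repeat better than τm, which can move by several percent on remeasurement. The separate amplitudes and component lifetimes remain too unstable for anything but image averages. Look for phasor differences that persist across both scan directions and both visits. Also confirm that moving the mask one pixel preserves the values, while turning it 90° destroys agreement.

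Finally, measure how far pooling moves your lifetimes. The retinal evidence is thin and other groups' experience is mixed, so yours may behave differently. Run both analyses on the same recordings and report the paired differences. Randomly discard photons until each cell has about 350, and refit. If scarcity is responsible, τm should drop. Then refit with a Bayesian estimator to see whether the gap changes. Any later comparison group must go through the same pipeline as these volunteers.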